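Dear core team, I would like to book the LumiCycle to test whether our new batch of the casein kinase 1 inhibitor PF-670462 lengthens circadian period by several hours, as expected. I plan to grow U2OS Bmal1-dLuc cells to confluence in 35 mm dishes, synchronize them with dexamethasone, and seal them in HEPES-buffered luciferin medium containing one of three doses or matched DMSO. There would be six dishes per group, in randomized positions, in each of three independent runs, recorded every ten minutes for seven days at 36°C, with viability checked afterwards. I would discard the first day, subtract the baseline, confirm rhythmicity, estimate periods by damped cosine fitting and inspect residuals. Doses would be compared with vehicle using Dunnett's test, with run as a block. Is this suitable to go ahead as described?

Estimating period this way requires cells that remain healthy and rhythmic for a week in a sealed dish. Confluent U2OS Bmal1-dLuc cells suit that requirement well: they have a robust clock, respond to dexamethasone and tolerate HEPES-buffered recording medium at 36°C. Sealing limits evaporation, and your twenty-four dishes per run fit a standard 32-position LumiCycle.

One possible concern is that a lengthened rhythm leaves too few cycles to fit. After discarding the first day you have 144 hours, which gives roughly four and a half cycles even at a period of 32 hours. That is ample for detecting a shift of several hours. Baseline subtraction with a window near 24 hours can alter the apparent amplitude of slower rhythms, but it should barely move their peak spacing, and a poor fit would show in the residuals.

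Strong casein kinase 1 inhibition could also damp the oscillation or harm cells at the highest dose, making a fitted period meaningless. You already confirm rhythmicity and check viability, and the lower doses provide a fallback. Any direct effect on luciferase would mainly change brightness, while an initial phase shift is fitted separately from period. Neither should mimic sustained lengthening.

The compound could lose some activity over seven days, but it remains in the medium throughout, and these cells have little of the drug-metabolizing capacity of liver cells. Substantial loss would appear as drifting peak times in the residuals. Matched DMSO covers solvent effects, and Dunnett's test with run as a block fits the comparison. An older batch would be needed to establish equal potency, but you are asking only whether this one produces the expected lengthening.

Please go ahead and book the runs as described. I am confident that the risk of a misleading period estimate is low, because the expected effect is large and your existing checks cover the plausible ways the recording could fail.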